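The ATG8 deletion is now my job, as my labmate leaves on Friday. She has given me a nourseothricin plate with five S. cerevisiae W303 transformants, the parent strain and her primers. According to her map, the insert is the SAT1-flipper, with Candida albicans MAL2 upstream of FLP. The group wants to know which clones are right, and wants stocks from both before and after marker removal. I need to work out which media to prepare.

My habit would be to start five selective overnights, but the MAL2 promoter changes that. In S. cerevisiae, this version of the flipper gives poor growth in nourseothricin broth even though the cells grow on selective plates. I could end up with tiny pellets and wrongly blame the transformation. So the main thing to prepare is agar, and the clones stay on it for as long as I need the cassette.

Could I just use plain YPD broth? FLP leaks even on glucose, so my "before" stock might already be partly "after". That leak is also the likely reason for the trouble in selective liquid, though the explanation is untested. I have no figures on dose dependence, so I cannot count on a weaker broth either. If something forces me into liquid, I will keep it brief and drug-free and assume that it may be mixed.

I will pour YPD plates at 10 and 75 µg/mL nourseothricin, since our 100 µg/mL natMX plates may be unsuitable. The five clones and the parent go on both, at 28–30 °C for two to three days. I will carry on with a dose that gives good transformant growth and no parent growth.

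Then one colony from each becomes a 2 × 2 cm patch on a fresh selective plate, with duplicates for extra cells. When these fill in, probably after a day or two, I will scrape some into 15% glycerol for −80 °C and some into water for DNA. The vial labels will say to revive on selective agar.

I need both junction PCRs, plus the flanking reaction, because junctions alone would hide a subpopulation with the shorter, excised locus. For retention, I will plate equal volumes and divide colonies on drug by colonies on plain YPD.

Only then do I need maltose. Correct clones get a night in drug-free YP-maltose at 28 °C and three days on YP-maltose plates. I will streak colonies on YPD with and without 10 µg/mL nourseothricin, confirm the sensitive ones by PCR, and freeze those as the second set.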